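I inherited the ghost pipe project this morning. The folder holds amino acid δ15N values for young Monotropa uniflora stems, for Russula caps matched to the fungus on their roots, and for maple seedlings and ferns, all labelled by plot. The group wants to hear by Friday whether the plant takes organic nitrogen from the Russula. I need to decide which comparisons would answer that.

First I'll subtract the plot's autotroph mean from each stem, then separately subtract Russula, keeping glutamic acid and phenylalanine apart throughout. I can't treat phenylalanine as a baseline: it may climb 10–20‰ from fungus to plant while glutamic acid stays put, so their difference would make ghost pipe look autotrophic. I'm looking for both to lie clearly above the neighbours, with phenylalanine making the bigger jump from the fungus. That would support uptake without proving it. The jump is thinly documented, so our caps will be my check.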